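Dear student,

Thymine and uracil differ by a single methyl group. Exchange them in a protein's DNA binding site, and affinity may hardly move even though that methyl matters, probably because the complex settles into another shape with compensating contacts. A familiar reading can come from an unfamiliar mechanism once the usual one is taken away.

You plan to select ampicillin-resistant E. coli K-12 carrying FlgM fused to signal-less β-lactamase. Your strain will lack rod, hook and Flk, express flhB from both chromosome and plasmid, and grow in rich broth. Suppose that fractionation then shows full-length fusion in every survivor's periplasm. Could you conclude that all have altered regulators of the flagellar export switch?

Your plasmid takes away the usual solution, recessive flhB mutations, much as uracil takes away the methyl. Fractionation, like affinity, gives the end state without its history. You would risk crediting switch regulators with another transporter's work. Unlike the DNA complex, though, each survivor has a heritable change that you can track down.

In Salmonella, about half of such survivors can be secY (prl) mutants, which deliver the unchanged fusion through Sec. Those using the flagellum can have partly impaired pores that let FliK trip the switch without a structure to measure. For your E. coli this is a suspicion, so delete fliP in each isolate. Continued resistance should send you to secY. If resistance goes, return to the original isolate, sequence fliQ, fliP and fliR, and check that deleting fliK stops export, as it should in a pore mutant.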